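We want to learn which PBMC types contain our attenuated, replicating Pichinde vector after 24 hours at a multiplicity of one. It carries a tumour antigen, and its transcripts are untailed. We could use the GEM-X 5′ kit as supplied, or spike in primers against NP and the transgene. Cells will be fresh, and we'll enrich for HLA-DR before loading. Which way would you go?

Most people would worry that lymphocytes will crowd out the interesting cells, but your enrichment addresses that.

What I would examine is the reason for modifying a standard method, namely that the target lacks the feature it selects for. Selection is seldom absolute, and molecules that look ineligible can be recovered in useful amounts. Assuming otherwise can commit you to solving a problem you don't have.

For you, the selection is oligo-dT priming, and the apparent outsider is Pichinde RNA. Predicting a blank would badly underestimate the signal and cost you a round of primer validation. The unmodified kit finds this RNA in around a third of monocytes in cultures like yours. Internal priming is a possible explanation. Whether specific primers would find more in droplets is unknown.

Take the first route, at 30,000 or more reads per cell, and put your effort into the reference. Annotate NP, GP, L, Z and your transgene as extra genes, and align exposed and mock samples alike. Report the fraction with any vector gene for each donor and cell type, raising the threshold if empty droplets and lymphocytes show appreciable background. Order custom primers only if signal stays poor while an independent assay, such as antigen staining, shows infection.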